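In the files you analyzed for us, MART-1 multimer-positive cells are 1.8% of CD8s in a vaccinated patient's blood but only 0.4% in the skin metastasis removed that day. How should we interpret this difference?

My best guess is that the vaccine expanded circulating cells that haven't accumulated well in this lesion, but undercounting in tumor could give the same result. I don't have the files in this conversation, so I'm going by your percentages. MART-1 cells are often enriched in melanoma metastases, which makes the reversal worth checking.

1. Recruitment or retention may be poor. Look at CXCR3 and CLA on the blood cells, and use CD8 histology to see whether T cells enter the tumor. MART-1 and HLA class I stains will show whether antigen loss contributes.
2. The multimer may miss tumor-infiltrating T cells, because antigen exposure and digestion can lower TCR or CD8. Compare staining intensities, then restain spare cells after resting and 50 nM dasatinib for 30 minutes at 37°C, with enzyme-treated blood cells as a control. Poorly staining cells may still respond to peptide, so also test dasatinib-free aliquots of both samples for intracellular IFN-γ. More responders than multimer-positive cells in the lesion alone would suggest undercounting. Fewer wouldn't exclude it, since long-exhausted cells may make no cytokine.
3. Other CD8s may dilute them. A heavily infiltrated lesion can hold many specific cells at 0.4%, so estimate numbers per gram if possible.

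Check event counts first, since 0.4% of 2,000 CD8s is only eight cells. If no viable material remains, sequence TCRs from sorted blood multimer-positive cells and look for them in tumor DNA.

I'd report a lower detected frequency in this lesion, without inferring vaccine failure from one pair of samples.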